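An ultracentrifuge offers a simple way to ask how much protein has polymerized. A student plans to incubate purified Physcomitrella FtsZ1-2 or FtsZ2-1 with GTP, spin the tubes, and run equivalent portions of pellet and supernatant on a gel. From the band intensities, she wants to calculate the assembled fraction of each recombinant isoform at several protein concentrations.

Start with conservation of mass. Total protein T divides into unsedimented material U, sedimentable filaments F and aggregates A. The gel gives a pellet fraction p = (F + A)/T. Without GTP, it gives p₀ = A/T. If aggregation is equal in both tubes, p − p₀ = F/T.

Subtraction cannot recover lost subunits, however. Assembly needs more than about 2 µM available protein, so F is at most roughly T − A − 2 µM, and vanishes when A is large. These moss isoforms aggregate in the neutral buffers that suit Arabidopsis FtsZ, and also at raised KCl. Both tubes would then give heavy pellets, with little difference between them.

The calculation therefore requires minimizing A chemically. Use 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Titrate with KOH, since sodium is inhibitory. Pre-spin the stock, remeasure its concentration, and begin at 7.5 µM. Incubate for ten minutes at 25 °C with or without 5 mM GTP, then centrifuge. Solubility in this buffer is only loosely characterized, so confirm that p₀ is small.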